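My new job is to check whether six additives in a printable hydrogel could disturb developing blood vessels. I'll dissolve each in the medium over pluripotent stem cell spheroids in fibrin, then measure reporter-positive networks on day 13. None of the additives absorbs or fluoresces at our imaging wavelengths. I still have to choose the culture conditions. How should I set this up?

Optical interference would be the first objection, but the spectra dispose of it.

What bothers me is declaring something harmless from one setting, when harm may require a second signal. Activating spinal astrocytes makes awake male rats touch-sensitive, but may not if they're dosed under anesthesia, probably because touch and movement are missing. For my spheroids, that accompanying input would be growth factors, and I could wrongly clear an additive by leaving them out.

Added VEGF and FGF2 mostly alter how these networks form, favoring outward sprouts, so similar final controls prove little. DAPT destroys vessels only with them, while BMP inhibition does more damage without. I'll therefore expose cultures on days 2–12 both in basal medium and with 50 ng/mL VEGF plus 20 ng/mL FGF2. Each gets its own vehicle control, and damage in either flags the additive.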